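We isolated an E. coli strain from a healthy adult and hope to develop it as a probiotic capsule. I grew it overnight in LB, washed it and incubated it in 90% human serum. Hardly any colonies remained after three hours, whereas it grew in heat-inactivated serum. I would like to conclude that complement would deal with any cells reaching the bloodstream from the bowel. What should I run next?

Repeat the assay with cells grown in M9 containing 0.4% glucose, alongside LB, because a strain killed after LB can multiply in serum after minimal medium. Wash the starter, omit rich supplements, match growth phase and allow no recovery in broth. Calculate final CFU divided by starting CFU, and judge safety on the higher survival in normal serum. Limited mouse evidence suggests that gut cells resemble minimal-medium cultures. If possible, confirm with bacteria washed directly from the feces of mice carrying only your strain, without culturing them first.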